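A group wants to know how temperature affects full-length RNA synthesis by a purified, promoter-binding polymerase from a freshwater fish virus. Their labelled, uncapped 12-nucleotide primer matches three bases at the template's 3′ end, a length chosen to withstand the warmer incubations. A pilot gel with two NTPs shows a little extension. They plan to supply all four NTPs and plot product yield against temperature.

Yield can describe synthesis only if the primer gets started, so derive the design from that first event.

The protein positions the template. Suppose bases 1 and 2, counted from the 3′ end, occupy the −1 and +1 sites, where +1 receives the incoming nucleotide, and base 3 lies in a separate pocket. A primer with two matches seats properly. One with three seeks an unavailable partner, whatever its calculated stability.

That primer may still extend occasionally in a partial mix. Once the NTP complementary to base 2 arrives, however, it can occupy +1 and exclude the primer. The full mix could then give blank lanes at every temperature. This competition is inferred from structures and qualitative gels of one enzyme, and polymerases that seat templates deeper or let them slide may be more tolerant. The following checks settle the choice.

1. Because position governs pairing, find the +1 base in a pre-initiation structure, see whether the next is sequestered, and end the primer opposite +1. Lacking a structure, compare overlaps of two and three with the remainder unchanged.

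2. Because partial mixes can hide failure, first omit the NTP matching +1, if extension remains possible. Then restore it, and finally supply all four. Shorten the overlap if product disappears.

3. Because an NTP can bind without starting a chain, an empty no-primer lane cannot exclude competition. Run that lane alongside a dinucleotide complementary to bases 1 and 2, using a labelled NTP. Dinucleotide extension shows that the enzyme is active.

4. Because overlapping bases count only once, product length equals primer length plus last position copied minus overlap. Withhold an NTP to check this. An 11-mer overlapping by two and stopping at position 7 should give 16 nucleotides, although misincorporation may add about two.

Begin the temperature series with the primer that passes these checks.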